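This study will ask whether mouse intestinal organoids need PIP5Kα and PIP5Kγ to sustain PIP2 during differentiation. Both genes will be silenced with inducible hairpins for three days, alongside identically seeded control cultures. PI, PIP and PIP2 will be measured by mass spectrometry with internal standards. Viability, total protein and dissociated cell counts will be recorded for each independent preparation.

The first analysis will concern PI. Joint silencing can deplete it despite preserved viability, although whether organoids respond this way is unknown. Routine division by PI would then understate PIP2 loss and suggest false PIP accumulation.

PI divided only by its standard will be compared within preparations, with counts and protein helping to separate reduced growth from reduced PI per cell. PIP2/PI will be the primary endpoint only if the PI confidence interval excludes any shift that would change the conclusion.

Otherwise, the endpoint will be standard-corrected PIP2 per unit protein. Because this may be much less precise, its coefficient of variation (CV) will be estimated from controls. Detecting a 25% change with 80% power requires approximately 16 × (CV/0.25)² preparations per arm. Data compatible with both no change and that loss will be classified as undetermined.

A PI shift or undetermined outcome will trigger 30-minute dose series with two pan-PIP5K inhibitors, reassessing PI at every dose. Compensation will be investigated only after maintained PIP2 abundance has been demonstrated.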